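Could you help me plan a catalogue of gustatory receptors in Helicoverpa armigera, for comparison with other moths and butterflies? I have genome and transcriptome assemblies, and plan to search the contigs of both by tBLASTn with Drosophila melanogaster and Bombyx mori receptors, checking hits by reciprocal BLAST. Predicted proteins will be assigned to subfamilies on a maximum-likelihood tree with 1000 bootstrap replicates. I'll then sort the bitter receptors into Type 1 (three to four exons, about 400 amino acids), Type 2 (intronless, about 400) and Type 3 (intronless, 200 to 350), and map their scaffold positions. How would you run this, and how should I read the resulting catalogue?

Let's imagine the catalogue turns out wrong despite clean reciprocal hits and strong bootstraps. Both checks test relatedness, and half a receptor can pass them, so we work back to the gene models, especially Type 3.

Could misassembly have chopped up longer genes? Tandem arrays can assemble badly, but inventing a whole class would require many breaks at similar positions. These would usually leave gaps, contig ends or abnormal read coverage. For genes inside well-supported sequence, that is unlikely.

Missing an exon ourselves is easier. tBLASTn can find a long first exon and overlook short downstream ones, leaving an apparently intronless protein. At 200 to 350 residues, we should check for the conserved final transmembrane region, search downstream for spliced exons, and inspect any transcripts. Low expression means missing transcripts prove little.

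We could also miss divergent bitter receptors altogether, but searching again with our own Helicoverpa hits should recover most of them.

So we go ahead, iterating until nothing new appears, curating splice-aware models, and merging genome and transcript duplicates before building the tree and mapping positions. We assign Type 3 only where the gene boundaries hold up, listing partial models and pseudogenes separately. We should expect small, conserved carbon dioxide, sugar and fructose receptor groups, plus a large bitter expansion, much of it in tandem clusters. We read the types as structural categories and "bitter" as a phylogenetic label, with function untested, and compare counts only with similarly curated species.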